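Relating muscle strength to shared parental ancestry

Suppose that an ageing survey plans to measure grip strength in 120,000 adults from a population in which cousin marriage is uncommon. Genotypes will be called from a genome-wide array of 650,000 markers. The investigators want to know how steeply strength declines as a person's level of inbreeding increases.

In human array data, common-SNP homozygosity outside long homozygous runs contributes variance but little trait signal. The convenient estimator F_UNI counts it, whereas F_ROH, the genomic proportion in runs longer than 1.5 Mb, leaves it out. Consequently, β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). Doubling the variance roughly halves the slope, and outbred populations suffer the most dilution.

Because laboratories report mixed results, verify this relation through separate regressions with identical covariates, and check that F_UNI adds little in a combined model. Unless the pattern plainly fails, base the grip strength estimate on F_ROH.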